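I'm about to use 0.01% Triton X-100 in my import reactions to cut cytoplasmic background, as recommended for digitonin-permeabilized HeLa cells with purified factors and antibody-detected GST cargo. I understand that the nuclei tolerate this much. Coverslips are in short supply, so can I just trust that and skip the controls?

Use it, but spare the coverslips. That dose does lower background while nuclei import cargo and exclude antibodies. However, antibody exclusion doesn't establish that your nuclei are sealed against smaller molecules.

Compare no blocker, 1% BSA and Triton, looking for dimmer cytoplasm with equally bright nuclei. After the complete incubation, stain for PARP without additional detergent: nuclei should be negative, and a 0.25% Triton control positive. Then check that unfixed nuclei keep out cargo-sized dextran. Should it enter only with Triton, lower the dose or take the BSA. If everything passes, stay with 0.01%.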